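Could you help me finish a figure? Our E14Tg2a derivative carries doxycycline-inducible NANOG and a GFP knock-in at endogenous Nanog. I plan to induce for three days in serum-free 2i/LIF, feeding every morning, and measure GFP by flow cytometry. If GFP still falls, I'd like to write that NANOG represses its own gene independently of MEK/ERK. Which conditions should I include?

The essential addition is serum/LIF with 1 µM PD0325901 and no CHIR99021, because it can reverse your conclusion. Nanog autorepression persists in 2i but disappears with the MEK inhibitor alone.

CHIR raises phosphorylated ERK (pERK) even with PD present. In your medium, pERK starts coming back about 8 hours after feeding, which probably sustains the repression. Your cells could therefore have active ERK every night. PD alone in serum/LIF suppresses it for the full day.

1. Adapt cells for at least two passages to serum/LIF, serum/LIF plus PD, and your 2i/LIF.
2. Findings vary from lab to lab, so collect your own lysates from all three at 2 and 24 hours after feeding. Probe pERK and total ERK on one membrane.
3. If neither inhibitor medium holds pERK down, try more PD or more frequent feeds, and blot again.
4. Measure GFP with and without doxycycline within each medium, since the baselines differ.

Build the figure around serum/LIF with and without PD, and claim independence only if GFP falls while pERK stays suppressed throughout.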